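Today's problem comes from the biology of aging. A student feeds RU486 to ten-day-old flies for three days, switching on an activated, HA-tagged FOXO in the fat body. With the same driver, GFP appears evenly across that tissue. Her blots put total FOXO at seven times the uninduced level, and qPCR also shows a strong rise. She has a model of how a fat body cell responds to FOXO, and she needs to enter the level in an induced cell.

Before she types seven, she has to find out how many cells contain the extra FOXO. GFP establishes that the driver is active, but a different construct can be transcribed, translated or degraded unevenly, and its protein may build up in only a minority of cells. The blot and the qPCR both start with ground-up tissue, so their agreement is no help here.

First, and this matters most, she immunostains FOXO or its tag in induced and uninduced flies, with the same age, RU486 dose and three days of feeding.

Second, she locates every cell by a separate nuclear dye. If she picked cells by their HA signal, she would miss the negatives. She records background-subtracted intensities, keeping the brightest below saturation.

Third, she draws the histogram. If the population has moved as one, seven will do. Otherwise, she takes a threshold from the uninduced flies and scores the responding fraction, f, fly by fly.

Fourth, she calculates the responders' level, R = [B − (1 − f)r]/f. Here B is the protein ratio from the blot, and r is the other cells' level relative to baseline. Suppose f were 0.3 and r were 1. Then R would be 21, while the median cell had not changed at all. We are assuming similar cell sizes and baselines. Faint induction that she misses would make 21 too high, and unresponsive tissue in her dissections would make it too low.

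Fifth, she bootstraps over biological replicates, moves the threshold up and down, and compares R with the images, bearing in mind that nuclear signal need not track total protein.

Finally, she runs the model once for each population and weights the outputs by f and 1 − f. A nonlinear model won't give that answer from the average input. She should expect cell-autonomous target gene changes to be diluted in bulk RNA, too.

What if no antibody works in tissue? She calls seven a tissue average and tries a range of f. And don't borrow my 0.3. Evidence for this behavior is limited, its cause and frequency are unknown, and each construct needs its own count.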